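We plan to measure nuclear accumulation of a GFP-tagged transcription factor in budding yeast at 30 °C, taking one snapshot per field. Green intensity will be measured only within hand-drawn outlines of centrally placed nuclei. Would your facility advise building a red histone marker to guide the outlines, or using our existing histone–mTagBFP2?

Cumulative bleaching is the common concern, but you take only one snapshot.

You are relying on a fusion to show a location, and tags can alter where their carriers appear. Many yeast mTagBFP2 fusions give an unexplained plasma membrane ring that varies between experiments. Anyone claiming movement to the surface must therefore reproduce it with another fluorescent protein on separate days.

To mislead you, however, that ring would have to enter the measurement. Your blue channel only identifies central nuclei, which you can readily distinguish from the cell edge, and your numbers come from GFP.

Use the existing strain. An internal reference where surface signal can be ignored is a suitable job for mTagBFP2. Outline the nuclei in blue, subtract green background, and compare intensities as planned.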